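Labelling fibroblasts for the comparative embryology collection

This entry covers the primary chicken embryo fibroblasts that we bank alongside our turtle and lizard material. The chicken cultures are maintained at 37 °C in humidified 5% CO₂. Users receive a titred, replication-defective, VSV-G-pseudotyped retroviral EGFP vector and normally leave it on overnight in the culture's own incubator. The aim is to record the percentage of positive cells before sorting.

A positive count arises when a vector enters a cell, copies its genome into DNA, integrates and expresses EGFP. Delivery can be poor in reptile cultures held near 26 °C, which is why those may need temporary warming. The chicken cells already live at 37 °C, so their usual incubator suits the vector as well.

1. Grow the cells to about 40% confluence in six-well plates, so that they have room to divide.
2. At biosafety level 2, add 2 mL of vector diluted in complete medium with 4–8 µg/mL polybrene, which helps particles attach.
3. Keep an untreated well and a polybrene-only well, to establish background fluorescence and reveal toxicity.
4. Return the plate to its normal incubator for 16 hours. No temperature pilot is needed, since there is no mismatch to resolve.
5. Replace the inoculum with 2 mL of fresh medium to limit polybrene exposure.
6. Measure the positive fraction among live cells after about three days, when EGFP has had time to accumulate, and proceed to sorting.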